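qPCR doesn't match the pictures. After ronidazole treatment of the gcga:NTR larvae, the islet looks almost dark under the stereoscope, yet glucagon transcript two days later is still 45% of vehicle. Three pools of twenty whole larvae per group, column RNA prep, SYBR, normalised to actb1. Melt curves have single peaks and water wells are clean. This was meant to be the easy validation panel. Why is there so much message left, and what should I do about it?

Much of that message probably comes from outside the islet. Zebrafish gcga is also expressed in gut endocrine cells and brain, which your transgene may not ablate, so whole larvae could give 45% despite excellent alpha cell loss.

Two days also allows some regeneration, and a stereoscope misses dim survivors. Fix about ten larvae per group at washout and two days later, then count cells by confocal after glucagon staining or gcga HCR. An empty islet with gut signal supports outside expression. Intact cells persisting from washout call for fresh ronidazole or longer exposure. If cells appear only later, sample earlier. They could be regenerating, or immature cells that escaped by switching on the transgene after washout, so try treating older larvae if you need lasting depletion.

Run a no-RT control too, since water wells won't reveal genomic DNA, and DNase-treat if it amplifies. I'd make the counts your validation panel, using dissected islets if you still need qPCR.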